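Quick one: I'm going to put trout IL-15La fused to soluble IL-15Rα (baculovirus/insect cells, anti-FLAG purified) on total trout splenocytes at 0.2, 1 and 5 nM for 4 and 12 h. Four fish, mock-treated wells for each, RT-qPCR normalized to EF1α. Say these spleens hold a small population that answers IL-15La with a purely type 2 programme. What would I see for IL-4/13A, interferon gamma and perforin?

My first thought is whether a small population would show up in total splenocyte RNA. Fold change depends on its share of the baseline transcript, and resting IL-4/13A should be low. As a rough illustration, cells supplying a fifth of that baseline and inducing it twentyfold would give about fivefold overall, so dilution needn't hide the response. Interferon gamma and perforin come mainly from other cells, which would have little reason to change.

I also wonder about insect cell or baculovirus material carried through purification, since mock treatment may not match it. To mislead me, it would have to survive affinity purification and dilution to nanomolar protein, then drive these particular genes. Such contaminants tend to induce inflammatory or antiviral genes, making them an unlikely source of selective IL-4/13A induction. Insect glycosylation could shift potency, but is unlikely to switch the programme.

So I'd expect IL-4/13A to rise above each fish's mock, roughly severalfold, probably by 4 h and still evident at 12 h. It should increase with dose, possibly levelling off between 1 and 5 nM. Interferon gamma and perforin should stay near mock levels. A slight later dip through cross-regulation is possible, but a type 2 response doesn't require it.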